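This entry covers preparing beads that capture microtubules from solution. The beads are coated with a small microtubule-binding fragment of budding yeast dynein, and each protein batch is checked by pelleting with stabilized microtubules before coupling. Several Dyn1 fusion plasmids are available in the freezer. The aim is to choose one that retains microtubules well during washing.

Use Dyn1 3097–3220 grafted onto seryl-tRNA synthetase's coiled coil.

1. Join the helices without flexible linkers, because their alignment controls affinity.
2. Sequence any stock plasmid. A four-residue shift changes register, and 3015–3309 binds roughly ninefold more weakly than the graft, although that estimate is loose.
3. If retaining the stalk, cross-link 3019–3309 through K3077C/A3250C. Exclude reductants, which break the disulfide.
4. Titrate microtubules to verify binding, expecting a graft Kd around 1 µM.
5. Compare both strong designs under your washing conditions, because Kd does not establish resistance to force.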